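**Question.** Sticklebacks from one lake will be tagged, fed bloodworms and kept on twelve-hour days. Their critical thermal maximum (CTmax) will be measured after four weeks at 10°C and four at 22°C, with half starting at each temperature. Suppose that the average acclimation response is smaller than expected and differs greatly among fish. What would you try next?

**Model answer.** Equal time under the final conditions is being trusted to erase unequal histories. Organisms often retain earlier states: seedlings that wait longer in assay wells give weaker, later daily rhythms under identical recording conditions, for reasons still unknown.

Here the first temperature supplies the history. In killifish, previous warm acclimation and testing raise CTmax by about 1°C and lower metabolism even after four cold weeks, whereas previous cold has no detectable effect on warm results. If sticklebacks behave similarly, warm starters will understate the response despite counterbalancing.

That is only a suspicion, so contrast the orders separately at 10°C and 22°C, with confidence intervals. Carryover should appear as higher CTmax in warm starters only at 10°C. If it does, estimate the mean response from first-period data. Then repeat with new fish tested cold first, plus constant-temperature controls, or try six to eight weeks after cooling.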